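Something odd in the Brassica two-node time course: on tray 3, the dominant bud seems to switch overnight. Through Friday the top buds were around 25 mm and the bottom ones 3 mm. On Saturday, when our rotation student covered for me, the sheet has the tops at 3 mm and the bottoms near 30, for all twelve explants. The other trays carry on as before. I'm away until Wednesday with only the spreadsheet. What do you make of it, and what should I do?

Almost certainly top and bottom were swapped on Saturday. A 25 mm shoot can't shrink to 3 mm, whereas growing from 25 to 30 mm overnight while the other bud stays at 3 mm is just what you'd expect. A real switch would show the top bud stalling and the bottom one catching up over several days, and not in all twelve at once.

Most likely the student reversed the columns or read that tray from the wrong end, which is easy if the explants are in plates. Less likely, the explants were put back upside down. A mix-up between trays only fits if you have another with dominant bottom buds, and broken tops wouldn't explain the bottoms gaining 27 mm in a day.

I'd message the student today, without blame, while they still remember, and ask for the following:

- Ask them to photograph tray 3 as it stands, with the label and a ruler visible.
- Have them check which node carries the long shoot. Each bud sits just above its leaf stalk or scar, which identifies the apical end whichever way the explant is lying.
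- Find out how they decided which bud was the top, and whether anything was moved.
- Have them keep measuring on schedule, and if anything is inverted, turn it upright and note the time.

If the long shoots are at the apical node, swap Saturday's values in a working copy, keep the original and record why. Check any later entries for the same reversal. If the explants really were inverted, the shoots will probably have bent, and I'd flag the tray and see whether your conclusions hold without it.

If nobody can look, the plants will still tell you on Wednesday, and at worst you treat Saturday as missing for that tray. Before the next handover, mark the apical ends and leave the previous day's readings visible, so that impossible values get caught at the bench.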